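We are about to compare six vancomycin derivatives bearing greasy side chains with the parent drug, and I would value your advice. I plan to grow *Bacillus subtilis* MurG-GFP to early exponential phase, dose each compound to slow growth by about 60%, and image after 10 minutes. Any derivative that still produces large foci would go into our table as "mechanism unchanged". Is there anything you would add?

A derivative that had become purely an ionophore could pass your test. Valinomycin creates large MurG foci without halting wall synthesis, probably by clustering the fluid domains that MurG occupies.

For each derivative, superimpose GFP-MreB pictures taken 30 seconds apart, ignoring clumped or detached protein. Vancomycin freezes the membrane-bound spots, whereas valinomycin leaves them moving. Then measure depolarization with both DiSC3(5) and GFP-MinD. Loss of small MurG foci can support your call once reference drugs separate in blind scoring. Write "consistent with the parent" only where MreB stops and both depolarization readouts match vancomycin's.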